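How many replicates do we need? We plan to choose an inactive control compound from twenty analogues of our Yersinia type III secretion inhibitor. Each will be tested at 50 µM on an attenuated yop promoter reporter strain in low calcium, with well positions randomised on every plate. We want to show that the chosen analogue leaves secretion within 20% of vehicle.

Plate position bias is the usual concern, but your randomisation covers that. What troubles me is certifying a process as intact from one of its consequences, which may stay maximal while the process declines. In smooth muscle, inhibitors can reduce kinase-driven phosphorylation yet spare the maximal downstream calcium response, probably because a small pool of kinase is enough.

For you, secretion is the process and promoter activity the consequence. The feedback linking them seems to engage only at around 70% inhibition, so your "inactive" control could be cutting secretion by 30–50%. More replicates would merely measure an unchanged signal more precisely.

Assay all twenty for YopM–β-lactamase released into the supernatant, alongside vehicle and a secretion-null strain. Estimate variation between independent cultures in a pilot of that assay, then choose enough replicates for the confidence interval to fit within your 20% margin. Confirm your chosen analogue on gels of native secreted proteins.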